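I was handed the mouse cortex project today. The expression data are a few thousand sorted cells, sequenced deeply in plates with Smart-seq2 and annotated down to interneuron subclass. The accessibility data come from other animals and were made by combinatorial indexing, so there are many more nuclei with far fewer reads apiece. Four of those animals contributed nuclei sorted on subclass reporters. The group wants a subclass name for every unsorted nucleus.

The labels all come from deep transcriptomes, while the cells to be named are sparse chromatin profiles with no paired measurement. Plates and indexing leave me with the usual unpaired alignment problem. A classifier trained into the latent space could separate my RNA subclasses beautifully without placing one more nucleus correctly. Such additions rarely help, and with GLUE I should expect worse calls even for subclasses both datasets contain.

I will therefore fit GLUE on counts and peak–gene links with no label term, freeze it, and let the 30 closest RNA cells vote on each nucleus.

I cannot be sure the general tendency holds for these platforms, but the reporter-sorted nuclei offer an independent check. I can add λ × RNA cross-entropy to the original loss and compare it with λ = 0 under identical seeds and voting. Two animals will serve for choosing λ and two for scoring recall, averaged over shared subclasses. Unless the improvement clears the seed-to-seed scatter, the group gets the unsupervised calls.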